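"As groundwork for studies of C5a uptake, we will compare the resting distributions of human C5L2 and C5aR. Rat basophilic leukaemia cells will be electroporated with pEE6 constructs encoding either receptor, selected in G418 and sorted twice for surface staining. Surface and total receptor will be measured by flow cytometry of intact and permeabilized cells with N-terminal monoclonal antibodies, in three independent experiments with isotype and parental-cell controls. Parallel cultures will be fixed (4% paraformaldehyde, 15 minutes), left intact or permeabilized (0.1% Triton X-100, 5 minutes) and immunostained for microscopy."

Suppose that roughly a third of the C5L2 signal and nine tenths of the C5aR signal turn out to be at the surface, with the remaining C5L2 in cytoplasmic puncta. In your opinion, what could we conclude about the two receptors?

The design suits the question. Each receptor's surface signal is compared with its own total using the same antibody, so differences in antibody affinity largely cancel. The isotype and parental controls account for background, and microscopy gives a separate check that the extra signal after permeabilization comes from internal structures.

Since these are transfectants, I considered whether C5L2 might accumulate inside simply because the cells make more than they can export. For that to explain the contrast, export would have to be overwhelmed for C5L2 while remaining efficient for a closely related receptor made from the same vector in the same host. Expression levels need not be identical, but with nine tenths of C5aR at the surface, there is no sign that this system generally overloads the pathway. These are also stable lines, which tend to avoid the extremes of transient expression, and both were sorted twice for successful delivery to the surface. Finally, a biosynthetic backlog would typically give reticular staining of the endoplasmic reticulum and nuclear envelope, whereas puncta fit a vesicular pool. Overproduction is therefore an unlikely explanation for a gap as large as two thirds internal against one tenth.

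We could conclude that the two receptors have clearly different resting distributions in these cells. C5aR sits almost entirely at the plasma membrane, while C5L2 is mainly intracellular, in vesicle-like compartments, with about a third exposed at any moment. That is a sound basis for the uptake studies.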